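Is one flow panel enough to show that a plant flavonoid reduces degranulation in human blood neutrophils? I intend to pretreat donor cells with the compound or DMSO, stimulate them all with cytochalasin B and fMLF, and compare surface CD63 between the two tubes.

Check it against secreted cargo first. In mouse HoxB8-derived neutrophils, some knockouts lower resting CD63, and staining can persist with myeloperoxidase (MPO) release blocked, though that comparison involves separate, differently dosed assays. Your system may or may not share these problems.

Add unstimulated flavonoid and DMSO tubes, and measure supernatant MPO and CD63 from every tube in three independent experiments. Subtract the matching baselines, then divide the flavonoid response by the DMSO response. Keep CD63 if both ratios match within noise. If they don't, verify with elastase and report cargo release.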